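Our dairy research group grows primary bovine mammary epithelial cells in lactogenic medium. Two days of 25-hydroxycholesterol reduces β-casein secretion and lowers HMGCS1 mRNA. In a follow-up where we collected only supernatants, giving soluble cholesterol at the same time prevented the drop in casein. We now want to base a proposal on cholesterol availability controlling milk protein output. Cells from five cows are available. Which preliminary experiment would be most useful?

Repeat the follow-up and collect RNA this time. You know that the oxysterol lowers HMGCS1 on its own, but you don't know that it still does so with cholesterol present. Co-treatment can revive SREBP-2 target expression, in which case normal casein might simply mean that the inhibition has gone. Evidence for this comes from human T cells, so mammary cells need their own test.

Give each cow's cells vehicle, oxysterol, cholesterol or the mixture. Read casein together with HMGCS1, LDLR, FDFT1 and DHCR7. For each gene, raise 2 to the power of reference Ct minus target Ct, then take the ratio to that cow's vehicle sample.

The mixture is the deciding group. Should its transcripts remain suppressed while casein is normal, your supply hypothesis gains support, and measuring cell cholesterol comes next. Should they climb back, you cannot choose among extra cholesterol, renewed synthesis and loss of oxysterol action. Frame the proposal around the whole biosynthetic pathway in that case, and test its involvement separately with a statin and mevalonate add-back.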